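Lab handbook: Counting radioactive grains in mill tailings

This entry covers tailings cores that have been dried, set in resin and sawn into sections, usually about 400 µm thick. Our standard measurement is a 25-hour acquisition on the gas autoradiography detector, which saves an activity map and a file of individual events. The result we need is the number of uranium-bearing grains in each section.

Long-lived grains emit at a constant rate, whereas false hotspots usually change during a run. Air pockets make weak spots that move with the section and can resemble grains spectrally, so use timing to recognize them.

1. Polish below 100 µm where possible and blow off dust, because thin, clean sections give fewer artifacts.
2. Plot each spot's fraction of counts per hour from the very beginning, because the early hours reveal the most.
3. Flag spots that grow for about 4–10 hours and then settle, since these suggest air pockets. Fading suggests dust or electronics, and erratic traces are also suspect.
4. Allow for noise by calculating χ² = Σ(n − m)²/m from raw bin counts n and their mean m. Merge bins until m exceeds five. Degrees of freedom equal bins minus one.
5. Inspect electron images for voids and map elements at steady spots, to corroborate your assignments.
6. Record thickness and separate totals for steady, probably false and unresolved spots, because sparse counts cannot establish steadiness.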